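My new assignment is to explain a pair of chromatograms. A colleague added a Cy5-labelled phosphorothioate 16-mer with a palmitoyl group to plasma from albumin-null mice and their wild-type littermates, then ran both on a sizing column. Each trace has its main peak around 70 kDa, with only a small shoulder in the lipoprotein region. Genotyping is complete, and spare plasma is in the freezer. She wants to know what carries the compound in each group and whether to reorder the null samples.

I would be tempted to blame contamination if albumin were the only binder of that size. But the backbone itself binds proteins, including histidine-rich glycoprotein (HRG), so both traces could be right. Position alone does not identify the carrier in either group. An albumin immunoblot can settle sample identity without reordering.

The main job is to rank all the carriers. I will measure Kd by fluorescence polarization with 2 nM probe, conjugated and unconjugated, against albumin, HRG, transferrin, HDL and LDL. Each gets a weight w = binding-site concentration/Kd and a share of w/(1 + Σw). Micromolar HRG with low-nanomolar affinity would weigh a few hundred, whereas lipoproteins might weigh only tens.

For the nulls, I will drop albumin and use measured concentrations, since other proteins can roughly double. Then I will sum shares by elution window and compare them with the traces, running free and unconjugated probe as controls and titrating both plasmas for overall affinity.

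The evidence for HRG is thin, so I will name it only if depletion reduces the peak and add-back restores it.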